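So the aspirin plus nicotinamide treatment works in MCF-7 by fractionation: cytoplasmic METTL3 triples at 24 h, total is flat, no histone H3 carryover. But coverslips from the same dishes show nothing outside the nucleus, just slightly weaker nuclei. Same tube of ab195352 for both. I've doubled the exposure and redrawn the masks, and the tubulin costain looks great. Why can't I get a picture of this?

My best bet is the antibody. ab195352 recognizes cytoplasmic METTL3 once it's denatured but largely misses it in fixed cells, so longer exposures and new masks won't recover it. Weaker nuclei with a flat total fit real redistribution. Restain with Proteintech 15073-1-AP, which detects both pools, titrating against a knockdown so that background doesn't pass for cytoplasmic signal. Keep ab195352 for your blots.

If you can't switch, or the cytoplasm stays dark, consider these:

1. The epitope may be hidden by a partner, folding or crosslinking, though that's unproven. Try methanol for 10 minutes at -20°C, or PFA followed by 10 mM citrate, pH 6, for 10 minutes at 95°C, but neither is a sure fix. Good tubulin staining says little about access to this epitope.

2. The pool may be too dilute. Tripling from 3% to 9% leaves very little signal across a whole cytoplasm. Blot equal cell equivalents to estimate the share, and if it's small, use 15073-1-AP with confocal imaging, tyramide amplification and a knockdown control.

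3. Treatment may make METTL3 leak from nuclei during fractionation. H3 stays on chromatin and won't reveal that, so reprobe for a soluble nuclear protein. If it leaks too, shorten the lysis and reduce the detergent.

To confirm, express FLAG-METTL3 at low levels, treat, and costain for FLAG with each METTL3 antibody separately. Cytoplasmic FLAG matched by 15073-1-AP but not ab195352 points to a detection problem and gives you your picture. If all stay nuclear, look harder at dilution and leakage.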